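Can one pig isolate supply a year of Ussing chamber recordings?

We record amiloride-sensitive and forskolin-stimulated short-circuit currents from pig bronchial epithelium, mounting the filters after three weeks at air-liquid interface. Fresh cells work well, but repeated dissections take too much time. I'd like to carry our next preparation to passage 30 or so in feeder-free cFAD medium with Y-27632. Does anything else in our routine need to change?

**Best answer:** Yes, change the incubator you use for propagation. Set it to 2% O₂ and 5% CO₂ at 37 °C, starting with the first plating. If you propagate that long at atmospheric oxygen, you will probably have nothing to mount. The cells multiply happily and cover the filter, then nearly always shed by around the second week. Moving those filters into low oxygen won't prevent it.

Keep your serum-containing cFAD, using collagen I and 10 µM Y-27632. Load filters with 200,000 cells/cm², wait two to four days for coverage, and switch to differentiation medium underneath only. At that point, use atmospheric oxygen and continue the Y-27632. Older cultures deprived of it usually become leaky.

Before committing a year to this, freeze backups and watch late-passage filters from each animal for the full three weeks, with and without inhibitor. Subtract blank resistance, multiply by area, and confirm that the value holds. The approach has had little replication, and older cells differentiate less fully, so also compare their drug responses with those of your fresh cells.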